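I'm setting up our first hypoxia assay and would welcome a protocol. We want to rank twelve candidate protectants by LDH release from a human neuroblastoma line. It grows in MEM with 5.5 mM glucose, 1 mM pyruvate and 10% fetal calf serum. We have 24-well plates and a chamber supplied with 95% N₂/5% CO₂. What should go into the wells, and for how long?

In choosing the medium, you are also choosing how much energy the cells will need during the insult. Limiting supply injures them only if they keep spending more than they can make.

With glucose available, resting cells may get by on glycolysis, whereas serum keeps them spending ATP on translation. This is the likely reason that neuroblastoma cells can suffer very little in serum-free hypoxia. A medium chosen for its low LDH background could thus make all twelve candidates look alike.

Keep the full 10% serum, and don't starve the cells first. Gas fresh complete medium for about 15 hours, then add 500 µL per well, with compound or vehicle, immediately before hypoxia. Subtract cell-free blanks and use separate Triton-lysed maximum wells for each condition. Include 5 µg/mL cycloheximide, which should protect by blocking translation.

Let a pilot set the duration. Reports on serum conflict across cell types, and this effect rests on one line, so test with and without it, in hypoxia and normoxia, at 24, 48 and 72 hours. Rank your candidates where damage is definite but partial.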